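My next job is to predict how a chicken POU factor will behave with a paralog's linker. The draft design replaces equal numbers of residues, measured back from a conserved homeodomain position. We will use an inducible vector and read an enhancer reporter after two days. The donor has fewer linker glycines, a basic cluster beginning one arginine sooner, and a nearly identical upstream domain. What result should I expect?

Before guessing, I should ask whether the piece being moved contains only what its label says. Working parts sit close together, and changing one can injure the next, leaving the first to account for all the damage. I remember that removing phosphorylation sites can weaken partner binding at nearby motifs, probably because those motifs extend further than their recognised cores.

The donor's cluster likewise extends further than our counting allows. Its first arginine will enter as linker and end up against the recipient's DNA-binding residues. So I suspect the reporter may fall further than the linker alone would warrant, tempting us to call it essential. In mouse Oct4 such an addition apparently wipes out the remaining activity. I can't borrow that effect size, and nobody has established there whether charge or spacing is responsible.

I'll redraw the alignment with both ends of the clusters matched and a gap within the recipient's. The donor piece will stop before that arginine, and the recipient will resume at its own first cluster residue, leaving the protein one residue shorter. I'll induce this version, the draft and wild type to equal levels, and report as a linker effect only what survives the change of boundary.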